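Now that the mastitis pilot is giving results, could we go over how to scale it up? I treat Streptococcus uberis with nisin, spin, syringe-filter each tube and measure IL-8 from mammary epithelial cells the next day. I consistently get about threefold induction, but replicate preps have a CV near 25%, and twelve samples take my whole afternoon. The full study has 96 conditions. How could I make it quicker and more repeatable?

I'd move the preparation into 96-well plates, since syringe filtering is probably both your bottleneck and a source of variation.

1. Grow one culture per run to a fixed OD and dispense 0.5 to 1 ml per well into a deep-well block, mixing the reservoir often because the chains settle.
2. Add nisin by multichannel from a prepared dilution plate. Use single-use stocks in dilute acid and low-binding plastic, as nisin adsorbs and is less stable at neutral pH.
3. Spin at 3,000 to 4,000 g for 10 minutes.
4. Transfer equal volumes to a sterile, low-binding 0.22 µm filter plate and spin into a sterile receiver at about 1,000 g for 2 to 5 minutes. A vacuum manifold also works, but can foam.
5. Freeze single-use plates at minus 80°C, then stimulate cells at matched passage and confluence.

First compare syringe and plate filtration on split samples, fresh and frozen, and plate some filtrate to confirm sterility. Include one pooled prep across several wells. If its CV is also near 25%, work on cell seeding and the ELISA.

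Test unfiltered supernatant too, provided it grows no colonies with the nisin neutralized. Cationic antimicrobials may bind inflammatory material into aggregates that even low-binding filters retain, though this is uncertain for nisin. If filtering lowers IL-8, skip it if all conditions are sterile, or report your results as filterable activity.

For the study, run three independent cultures on separate days, randomizing conditions across plates. Give each plate medium, nisin-only and untreated bacterial supernatant controls, plus the pooled reference.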